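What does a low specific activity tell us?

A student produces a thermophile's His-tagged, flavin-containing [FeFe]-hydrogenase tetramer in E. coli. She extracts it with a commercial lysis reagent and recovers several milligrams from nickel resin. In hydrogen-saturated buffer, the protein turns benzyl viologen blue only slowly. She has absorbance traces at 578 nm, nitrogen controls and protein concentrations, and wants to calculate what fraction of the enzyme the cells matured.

The control-corrected slope counts working enzyme, whereas the protein assay counts working and dead enzyme alike. For pure protein, specific activity is therefore approximately

A = A₀ × m × s,

where A₀ is the fully active value, m is the fraction matured and s is the fraction surviving preparation. Reading A/A₀ as maturation assumes that s equals one. Yet detergent extraction can reduce s to a few percent without preventing purification.

Two halves of one pellet share A₀ and m, so their activity ratio is s₁/s₂. She should therefore extract one half as before and sonicate the other, below 10 °C, in buffer containing 1 mM DTT and 2 mM FMN. Nitrogen-saturated solutions and argon flushing can provide sufficient oxygen protection. Much higher activity after sonication and identical purification implicates extraction, although it does not give m itself.

The evidence for this loss is narrow, and isolating the lysis method's contribution requires matched additives. Fresh dithionite may also affect s, so she should test its presence and absence after checking resin compatibility.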